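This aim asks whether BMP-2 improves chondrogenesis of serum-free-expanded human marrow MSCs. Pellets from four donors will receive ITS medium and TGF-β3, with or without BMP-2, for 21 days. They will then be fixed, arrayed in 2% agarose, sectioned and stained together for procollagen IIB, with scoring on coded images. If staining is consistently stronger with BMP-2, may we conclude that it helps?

Scorer bias is the familiar weakness of histology, and coding the images deals with it.

I paused over these cells, this medium and agarose appearing together. A formulation adequate for aggregates may not sustain separated cells, perhaps through loss of anchorage. Such MSCs can die when cultured in agarose on pellet medium, which is why those cultures get 5% SPE-IV expansion medium throughout induction.

That requires living cells dispersed in the gel, however. Yours remain pellets for their whole time in culture and meet agarose only after fixation. You may conclude that BMP-2 increases procollagen IIB in pellets under these conditions. Proceed with the medium as proposed.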